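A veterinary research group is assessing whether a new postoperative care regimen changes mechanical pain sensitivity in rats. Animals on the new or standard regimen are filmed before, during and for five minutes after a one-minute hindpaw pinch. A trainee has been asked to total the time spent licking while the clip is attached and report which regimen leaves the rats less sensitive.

**1. What could a quick report based on those totals get wrong?**

It could recommend the regimen that worsens pain. An intensely responding animal may shake its paw instead of licking it, so low licking can reflect either relief or sensitization.

**2. What should the trainee score?**

The main outcomes should be shaking time during the pinch, licking during it, and licking after release, when sensitized animals tend to continue and controls soon stop. The trainee should mark each episode's start and end in all three periods, then report seconds and bouts. The baseline reveals behavior unrelated to the pinch, and control footage shows whether five minutes covers recovery.

**3. What would justify a conclusion?**

Extra shaking with prolonged licking after release indicates greater sensitivity. Relief requires less responding, no replacement by shaking or escape attempts, and unimpaired movement. This reasoning comes from limited mouse evidence, and competition between the behaviors is unproven. For rats, the group should plot shaking against licking per animal, inspect bout timelines and try another sustained stimulus.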